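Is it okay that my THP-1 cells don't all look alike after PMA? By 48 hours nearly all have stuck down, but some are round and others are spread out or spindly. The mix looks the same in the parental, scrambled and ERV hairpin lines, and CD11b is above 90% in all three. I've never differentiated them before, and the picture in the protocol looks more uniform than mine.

Yes, that's normal. PMA-treated THP-1 cells usually become a mixture of round, flattened and spindly cells, and protocol pictures tend to show the tidiest field. With nearly all of them attached and CD11b above 90%, your differentiation has worked. The matching appearance across all three lines also suggests that neither transduction nor the hairpin has obviously disturbed it.

From here, I'd do the following:

1. Remove the PMA, wash gently once or twice with warm medium, and rest the cells in PMA-free complete medium for at least 24 hours. If you're measuring interferon or cytokines, 48 to 72 hours gives the PMA-induced activation more time to settle. Some further change in shape and a few floaters are expected.
2. Keep the PMA dose, seeding density and rest time the same, and use similar passage numbers, since all of these affect responsiveness. Single-use PMA aliquots kept frozen and dark help too.
3. Stimulate and lyse the cells in their original wells where possible, because they're hard to lift. For flow cytometry, Accutase is gentler than scraping.

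Take a few photographs of each line now. They'll be a better reference for your future batches than the picture in the protocol.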